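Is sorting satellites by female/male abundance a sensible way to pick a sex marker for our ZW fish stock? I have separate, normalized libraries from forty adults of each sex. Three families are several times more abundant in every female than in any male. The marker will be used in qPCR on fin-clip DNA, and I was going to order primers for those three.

Sorting by ratio is the usual approach, and its flaw appears when choosing FISH probes from a few animals. Autosomal copies can hide or mimic W enrichment, and totals say nothing about chromosome position.

Your qPCR, however, measures the same whole-genome total that your reads did, and that total already separates the sexes across many individuals. An unbiased family would be useless to you, however distinctive it looked on chromosomes. Order primers for those three, normalize to a single-copy autosomal gene, and confirm your cutoff on other fish of known sex.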